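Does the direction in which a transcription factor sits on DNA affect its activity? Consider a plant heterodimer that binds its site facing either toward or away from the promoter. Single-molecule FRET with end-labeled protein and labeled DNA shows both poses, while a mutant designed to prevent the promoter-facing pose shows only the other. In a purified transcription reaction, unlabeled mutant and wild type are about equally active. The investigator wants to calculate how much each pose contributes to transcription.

Most people would first treat the mutant as purely away-facing and conclude that both poses work equally well. However, pose was measured with dyes and activity without them. A terminal dye can disfavor one pose enough to finish what a weak mutation started, while leaving both visible in wild type. The transcribing mutant may still mostly face the promoter, which would also explain its unchanged activity.

Before interpreting activity, measure the mutant complex with and without dyes in one independent assay, such as a footprinting assay validated to quantify the two poses. Include wild type both ways, although its dye response need not match the mutant's. For each promoter-facing fraction f, compute f/(1−f). The ratio of these odds with and without dyes reveals the labeling bias.

Then use only the unlabeled fractions, obtained under transcription conditions. At equal occupancy, and provided the mutation changes nothing except pose, each protein's activity is fa + (1−f)b, where a and b are the activities of the two poses. Solve the two equations together. If the fractions are nearly equal, this mutant cannot answer the question.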